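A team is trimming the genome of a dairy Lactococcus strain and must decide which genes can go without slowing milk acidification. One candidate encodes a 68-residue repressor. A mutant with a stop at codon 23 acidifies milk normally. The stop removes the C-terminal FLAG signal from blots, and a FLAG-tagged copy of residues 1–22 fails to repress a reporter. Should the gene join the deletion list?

**1. Do these data show that deletion is safe?**

No. The mutant can still make 22 residues, which the blot cannot see. That peptide might repress fully on its own yet fail when FLAG lengthens it by about a third. Deleting the gene could therefore remove an activity that the mutant kept. Evidence for such behavior is limited, so test it here.

**2. Which comparison is missing?**

The exact, untagged stop allele must be compared with one that makes no peptide, such as a codon 2 stop with any downstream in-frame starts removed. Assay both beside wild type and an empty control, keeping transcripts nearly identical. From normalized reporter signals, calculate (null − mutant)/(null − wild type). A value near zero supports lost repression, while one or more indicates retention.

**3. When can the gene be listed?**

List it if the peptide-free strain acidifies milk normally under production conditions. If only that strain is slow, keep the gene and check that the untagged fragment restores acidification.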